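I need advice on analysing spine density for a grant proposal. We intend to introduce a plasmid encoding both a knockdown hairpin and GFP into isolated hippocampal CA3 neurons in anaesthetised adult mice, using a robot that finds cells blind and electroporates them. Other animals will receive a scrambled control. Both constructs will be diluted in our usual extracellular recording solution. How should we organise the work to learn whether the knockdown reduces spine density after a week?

Diluting plasmid in extracellular solution is the usual choice, but it would leave both groups without labelled spines. In blind mouse electroporation, saline and ACSF detect neurons yet fail to label them. Potassium gluconate internal solution gives labelled neurons, including in CA3. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Write this complete solution into the proposal for both constructs, each at 0.1–0.2 µg/µl, and compare spine densities on the labelled cells at day seven.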